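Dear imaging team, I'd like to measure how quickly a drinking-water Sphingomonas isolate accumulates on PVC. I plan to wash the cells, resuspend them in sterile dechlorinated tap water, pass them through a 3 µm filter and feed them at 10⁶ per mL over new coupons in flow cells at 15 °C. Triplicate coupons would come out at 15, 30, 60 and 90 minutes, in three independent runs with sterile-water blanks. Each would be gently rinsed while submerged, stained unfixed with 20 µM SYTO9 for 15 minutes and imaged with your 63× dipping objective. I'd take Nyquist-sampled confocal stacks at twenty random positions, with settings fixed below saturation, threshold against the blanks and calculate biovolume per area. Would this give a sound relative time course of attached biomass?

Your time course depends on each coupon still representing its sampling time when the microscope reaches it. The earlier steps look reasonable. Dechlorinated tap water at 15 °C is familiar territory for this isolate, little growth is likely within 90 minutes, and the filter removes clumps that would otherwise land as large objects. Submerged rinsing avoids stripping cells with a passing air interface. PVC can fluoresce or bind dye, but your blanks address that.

The rinse ends the supply of cells, and staggering the starts lets you image each coupon promptly after the same 15-minute stain.

Could later coupons nevertheless be measured less completely than early ones? That happens in developed biofilms, where large clusters can stain only on the outside. Your suspension passes a 3 µm filter and attaches for at most 90 minutes, so you should have single cells and tiny groups that stain throughout.

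Checking against cytometry or ATP would mean splitting, sonicating and assaying 36 coupons, with uncertain recovery of very few cells, to look for cluster interiors that have had no time to form. I would go ahead as planned, and expect a sound relative time course of attached biomass.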